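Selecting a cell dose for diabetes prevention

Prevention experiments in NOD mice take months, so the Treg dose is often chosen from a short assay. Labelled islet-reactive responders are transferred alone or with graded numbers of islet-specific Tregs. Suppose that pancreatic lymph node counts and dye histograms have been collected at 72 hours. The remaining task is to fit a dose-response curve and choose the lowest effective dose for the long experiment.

The curve is useful only if its vertical axis measures suppression. Node contents reflect both division and departure, and antigen-specific Tregs appear to reduce both. An effective dose can thus seem inactive, or even stimulatory, at 72 hours. Precursor-corrected indices share this fault because they omit emigrants.

Before fitting, use a responder-only pilot to locate early division, arrival in the spleen and the fall in node numbers. Sample each dose and the control on consecutive days over that interval, provisionally days 3 to 5, with at least three to five mice each day per group. Measure absolute responder numbers and dye dilution in pancreatic nodes, spleen, pancreas and a non-draining node, leaving Tregs out of the gate.

Select the lowest dose that reduces division and numbers across sites without raising apoptosis. Accumulation in the node with depletion elsewhere points to retention, while low pancreatic counts alone could reflect impaired homing.

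Retention has not been shown directly and may vary between models. Retesting the chosen dose against controls under FTY720 egress blockade provides a check.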